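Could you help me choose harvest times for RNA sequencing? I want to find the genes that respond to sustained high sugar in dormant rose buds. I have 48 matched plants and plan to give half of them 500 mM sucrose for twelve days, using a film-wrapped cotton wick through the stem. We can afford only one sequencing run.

Days four and eight are reasonable starting points, but change the feeding route first. From 300 mM upward, sugar can crystallize on a wick despite the wrapping, so a short gene list might merely reflect underfed plants.

Stay at 500 mM (171 g/L) and use the leaf at the bud's node. Leave only its two lowest leaflets, cut the tip of its central stalk, the rachis, and put that end straight into a supported 1.5 mL tube of solution. Keep it covered with liquid. After a week, remove another 0.5 cm and resubmerge it immediately. Recut earlier if weighing against an evaporation blank shows that uptake has stopped.

Feed your comparison plants mannitol of equal osmolarity the same way, so that wound and osmotic responses are not credited to sugar.

Before paying for libraries, run a pilot with 3% of the sucrose as ¹³C-sucrose and look for enrichment over water-fed plants at each harvest time. Test the buds as well as the stem. Support for this route is limited to stem delivery through day eight in one cultivar.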